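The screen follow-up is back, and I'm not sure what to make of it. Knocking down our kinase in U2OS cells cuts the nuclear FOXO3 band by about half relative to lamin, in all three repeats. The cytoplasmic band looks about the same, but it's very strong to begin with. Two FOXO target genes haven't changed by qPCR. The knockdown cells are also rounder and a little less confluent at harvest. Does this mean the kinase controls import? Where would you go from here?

Not yet. The drop is reproducible, but with rounder cells and unchanged targets, my first suspicion is an indirect effect of cell health or nuclei leaking during fractionation. Increased export through AKT, lower total FOXO3 and reduced import also fit. The strong cytoplasmic band can't distinguish these, because it could absorb the missing nuclear protein without visibly changing.

I'd next stain fixed cells for FOXO3, seeding so that confluence matches at harvest and validating the antibody by FOXO3 knockdown. Measure nuclear to cytoplasmic ratios, ideally by confocal and before rounding starts. Alongside, blot whole lysates for FOXO3, phospho-FOXO3 Thr32, phospho-AKT and cleaved PARP. Normal localization would point to the fractionation, and higher phosphorylation to AKT.

If the shift holds, confirm it with a second siRNA or rescue, then block export with about 10 nM leptomycin B and follow nuclear accumulation over an hour. Slower accumulation supports reduced import or cytoplasmic retention, while a normal rate favors export.

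Repeat the qPCR after about six hours of PI3K inhibition, too. FOXO3 is largely inactive in full serum, so there may have been little activity to lose.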